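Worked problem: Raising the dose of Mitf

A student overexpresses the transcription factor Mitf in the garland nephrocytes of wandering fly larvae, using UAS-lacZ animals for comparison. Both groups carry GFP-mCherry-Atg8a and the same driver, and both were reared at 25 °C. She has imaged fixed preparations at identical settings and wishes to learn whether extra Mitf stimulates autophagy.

Garland nephrocytes are unusually degradative, and they probably eliminate this reporter too quickly for puncta or mCherry to be informative. Stimulation should therefore be sought as a fall in whole-cell GFP.

The student should outline cells, subtract background from mean GFP, and divide each larva's average by the average of the lacZ larvae. Ratios under one suggest that Mitf increases autophagy, provided reporter production is unchanged.

Because reports from different labs conflict, she should confirm that her own preparations fade with Tor knockdown and brighten with Atg5 knockdown.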